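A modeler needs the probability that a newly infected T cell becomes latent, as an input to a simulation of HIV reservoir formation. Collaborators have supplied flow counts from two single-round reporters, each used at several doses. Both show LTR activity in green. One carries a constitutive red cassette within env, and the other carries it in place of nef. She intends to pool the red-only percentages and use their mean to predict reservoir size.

Assuming Poisson integration with mean m, the transduced fraction is T = 1 − exp(−m). If proviruses activate independently with probability p, a simplification, the active fraction is A = [1 − (1 − T)^p]/T.

Thus latency, 1 − A, falls as infection rises, so compare constructs at matched T instead of pooling.

A cassette within env separates the tat/rev exons and can deplete both proteins, lowering p artificially. Base the simulation on the downstream reporter, despite its missing Nef.

Reports of this depletion conflict, so check each construct's tat/rev RNA against its parent's.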